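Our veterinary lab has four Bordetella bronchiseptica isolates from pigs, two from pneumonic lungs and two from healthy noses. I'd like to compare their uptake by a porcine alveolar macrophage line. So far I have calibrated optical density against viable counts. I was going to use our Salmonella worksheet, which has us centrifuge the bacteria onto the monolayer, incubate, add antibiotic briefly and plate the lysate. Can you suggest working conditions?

Use 1 mg/mL gentamicin for 30 minutes at 37 °C as your starting point, and leave out the centrifugation. A Salmonella dose, typically a tenth of that, may spare extracellular Bordetella. With true recovery as low as one bacterium in ten thousand, those survivors could make all four isolates look alike.

The evidence for this concentration is narrow, so establish each isolate's requirement first. Put a complete inoculum into macrophage-free medium at 0.25, 0.5, 1 and 2 mg/mL. After half an hour, wash and plate all of it. Take the smallest dose that gives blank plates for every isolate on repeat runs.

Then let about 100 bacteria per macrophage settle unaided for an hour. Spinning accelerates necrosis, and drug entering dead cells makes the most toxic isolate seem the least ingested. Check lactate dehydrogenase release just before lysis, and shorten the infection if it exceeds that of uninfected wells.

Finally, wash, lyse with 0.5% Triton X-100, and express colonies as a percentage of input. Verify the ranking with inside/outside staining.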